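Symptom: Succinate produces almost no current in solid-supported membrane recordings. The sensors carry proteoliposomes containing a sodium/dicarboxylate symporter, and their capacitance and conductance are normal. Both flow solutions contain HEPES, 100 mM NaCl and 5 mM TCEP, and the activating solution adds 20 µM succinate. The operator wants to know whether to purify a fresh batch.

Remedy: Remake the solutions before the protein, because a new batch would meet the same possible inhibitor. Being larger than succinate does not make TCEP inert. It carries three carboxylates, and 5 mM can flatten the transport signal. Rinse the sensor and record without reductant, then with 5 mM β-mercaptoethanol, then with increasing TCEP. Match pH, sodium and potassium throughout, and include a protein-free sensor. If TCEP is essential, start at 0.5 mM or less and confirm full current, since this guideline comes from a single protein. Test other polycarboxylate additives likewise.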